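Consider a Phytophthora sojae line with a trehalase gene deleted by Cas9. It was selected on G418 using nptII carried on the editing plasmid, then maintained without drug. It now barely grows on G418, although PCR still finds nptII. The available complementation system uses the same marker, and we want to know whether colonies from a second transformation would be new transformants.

The usual approach rules out G418 because nptII DNA remains, but resistance depends on expression. From N viable protoplasts, expect roughly N × (t + b) colonies, where t is the chance of gaining resistance from fresh plasmid and b is the chance of surviving through the old copy. The genuine fraction is therefore t/(t + b).

A silent resident copy does not prevent fresh nptII from working, so t stays positive. Because t is small, however, even slight residual expression can make b dominate. Complete silencing brings b near zero and the fraction near one.

This weakly growing line is therefore unsuitable for now. Subculture it without drug until it shows no growth on 50 μg/ml G418 and no nptII transcript by RT-PCR, with actin and resistant-line controls. Since few recipients have been examined, check b directly: protoplasts given no plasmid must regenerate well without drug and yield nothing on G418. Then introduce fresh nptII with a guide-resistant construct, select at the same concentration, purify, genotype and confirm trehalase expression.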